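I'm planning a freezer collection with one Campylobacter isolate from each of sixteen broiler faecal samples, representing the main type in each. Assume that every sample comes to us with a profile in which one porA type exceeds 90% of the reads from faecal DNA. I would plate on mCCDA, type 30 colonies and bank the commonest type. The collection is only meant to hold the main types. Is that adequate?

Picking colonies and keeping the commonest type is the usual approach, and it is right here. It misleads when several types are abundant together, where even dozens of matching picks can belong to a minority type. Your samples each have one type above 90% of direct reads, and picks recover the dominant type under those conditions. They may miss minor types, but your collection does not need those.

Go ahead with your 30 colonies per sample, purify one of the commonest type, and bank it in glycerol broth at −80 °C.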